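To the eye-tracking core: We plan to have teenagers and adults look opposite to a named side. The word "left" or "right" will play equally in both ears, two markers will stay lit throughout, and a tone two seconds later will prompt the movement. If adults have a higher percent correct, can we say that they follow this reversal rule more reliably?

Reply: A single score can hide different kinds of failure when responses catch a decision at different stages. In urgent visual antisaccade tasks, a sudden lateral cue can drag gaze towards it about 100 ms later, so the average depends on how many movements start then. Reports are mixed, and anyone using such cues should check accuracy against cue-to-saccade time.

That problem needs a stimulus that pulls to one side, or a decision still under way. Your display has no lateral onset, and two seconds is ample for understanding one word. So yes, compare percent correct across participants as planned, and report the difference as more reliable rule following.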